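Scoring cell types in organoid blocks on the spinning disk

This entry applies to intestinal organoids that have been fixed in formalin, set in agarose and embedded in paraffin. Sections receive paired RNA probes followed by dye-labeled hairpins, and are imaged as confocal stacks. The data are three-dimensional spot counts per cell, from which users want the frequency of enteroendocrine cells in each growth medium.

Most people amplify overnight at 60 nM, then cut the time if background appears, which also dims real HCR spots.

1. Try 6 nM per hairpin (3 µM stock diluted 1:500), because excess hairpin probably creates false spots and hence false positive cells.
2. Keep amplification at 12 to 16 hours, so that true spots outshine autofluorescence.
3. Compare 6, 20 and 60 nM, each with a probe-free control, because only one laboratory's report supports the dilution.
4. Adopt the lowest concentration that preserves known positive cells, so that cleaner images do not cost you detection.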